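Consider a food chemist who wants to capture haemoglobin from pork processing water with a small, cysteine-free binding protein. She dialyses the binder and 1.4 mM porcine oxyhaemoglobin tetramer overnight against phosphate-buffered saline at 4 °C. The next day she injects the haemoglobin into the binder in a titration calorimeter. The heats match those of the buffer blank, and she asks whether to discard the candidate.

This result is inconclusive. Millimolar oxyhaemoglobin left overnight without reductant can give a false negative even in the cold, probably because autoxidation releases superoxide and peroxide that damage binding surfaces. She should dialyse fresh samples of both proteins with fresh 1 mM β-mercaptoethanol, then repeat the titration and blank in that dialysate. Alternatively, she can gel-filter both and promptly inject 600–800 μM binder into 20–40 μM haemoglobin. The evidence comes from one receptor system, so she should check her own by testing a known binder against old and protected haemoglobin.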